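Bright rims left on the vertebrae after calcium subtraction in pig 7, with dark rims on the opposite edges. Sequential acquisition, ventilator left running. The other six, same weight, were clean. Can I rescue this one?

Probably, yes. Opposite bright and dark rims are typical of misregistration, most likely because breathing shifted the spine between the two acquisitions.

1. Flick between the original low-kV and high-kV images in axial and sagittal views. A simple shift should be correctable, whereas doubled cortices or steps within either series mean motion during that scan, which registration won't remove.
2. Export both as thin slices with the same kernel and register them rigidly in 3D Slicer or elastix, using mutual information. Do each vertebra separately with a tight mask, since the levels may have moved differently. Avoid deformable registration, which can distort bone.
3. Resample only once, then repeat the subtraction with the settings used for the other six. You may have to calculate it offline if the workstation rejects the registered series.
4. Check that the rims have gone, and run one clean pig through the same steps to confirm that its values hold.

If rims persist, place matching trabecular ROIs on each original series, 2 to 3 mm inside the cortex, and decompose the means. You lose the map but keep the measurement. Exclude levels with motion within a scan, and report the extra processing.

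For the next pig, pause the ventilator at end-expiration across both acquisitions and check the subtraction before it leaves the table.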